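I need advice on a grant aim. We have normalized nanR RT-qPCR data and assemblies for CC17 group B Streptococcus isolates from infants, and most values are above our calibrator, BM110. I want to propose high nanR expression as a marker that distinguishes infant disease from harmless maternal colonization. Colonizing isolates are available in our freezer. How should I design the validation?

Type every isolate for the restriction-modification system SagCOH1II before proposing a marker, and compare disease and colonizing isolates of the same status. Its methylation elevates nanR, and about nine-tenths of CC17 isolates have it. BM110 lacks it, which explains both its easy transformation and its deletion-like nanR level. Most colonizing CC17 isolates should therefore exceed BM110 too.

Check the assemblies for intact coding sequences and the motif upstream of nanR. Confirm that DNA from positive isolates resists an enzyme blocked by the methylation. Choose dilutions from a cDNA series on a positive strain and BM110, then include both in every run.

Test the disease association among system-positive CC17 isolates, with each isolate as a replicate. Controls from lineages without the system could create an apparent marker that merely tracks lineage. Pursue the aim only if a difference survives this matching.

Evidence on naturally negative CC17 strains is slight, so verify that yours fall near BM110, and look for a second influence if they do not.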